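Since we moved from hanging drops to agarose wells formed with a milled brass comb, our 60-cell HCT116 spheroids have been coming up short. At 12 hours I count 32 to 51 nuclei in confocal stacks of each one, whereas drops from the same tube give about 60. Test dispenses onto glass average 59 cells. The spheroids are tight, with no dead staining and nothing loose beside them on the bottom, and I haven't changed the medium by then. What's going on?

My best bet is that the missing cells are stranded on the well walls. A hanging drop funnels everything to one point, whereas withdrawing a comb can damage the gel. Cells don't adhere to agarose, but they can lodge on torn walls, milling marks or the rim and stay for days. That would give you a correct dispense, a healthy but variably small spheroid and a clean floor.

To check, seed fluorescently labelled cells and image a few whole wells, from the gel surface to below the floor, just after settling and again at 12 hours. Cells stranded at different heights point to rough walls, especially if they make up the shortfall. A slice through an empty gel will show the texture. Try spinning the plate at about 100 g for 1 to 3 minutes after seeding, or using smooth, tapered teeth. Polishing or coating the comb may do little, since demolding can still damage the gel. If cells sit on the top surface, dispense a smaller volume inside the well and let them settle before topping up. If they are in cracks or beneath the gel, cast a thicker floor and withdraw the comb slowly, under buffer, once the gel has fully set.

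The second possibility is undercounting, since tight spheroids imaged through agarose can lose their deeper nuclei, particularly if the drop spheroids are mounted differently. Recover a few of each and count them identically, cleared or flattened under a coverslip. If both give about 60, only the imaging needs changing.

Brass can also leave copper and zinc in the gel, but I'd put that last. Your drops have barely grown by 12 hours, so growth arrest can't explain the gap, and killing up to half the cells should leave some evidence. If the first two checks find nothing, make hanging drops with medium soaked on brass-cast gel, alongside medium from gel cast in plastic.

If cells still lodge, try a smooth silicone mold or round-bottom ultra-low-attachment plates, or set the agarose under a narrow jet of filtered air, which shapes a smooth well without demolding. Recheck the walls after any change, and report cells seeded and cells incorporated separately. Simply seeding extra cells would raise the mean but leave the spread.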